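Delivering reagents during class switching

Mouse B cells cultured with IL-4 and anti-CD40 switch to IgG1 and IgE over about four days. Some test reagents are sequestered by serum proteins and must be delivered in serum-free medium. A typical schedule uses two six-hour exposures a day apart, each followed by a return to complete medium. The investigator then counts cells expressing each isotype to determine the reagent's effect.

Removing fetal bovine serum also removes glucocorticoids, which promote IgE switching despite their immunosuppressive reputation. This schedule consequently lowers IgE even when both stimuli remain. IgG1 changes little and cannot certify the medium.

Include about 100 ng/mL corticosterone or dexamethasone during each exposure, in treated and control wells alike. Either hormone restores IgE switching while leaving the medium free of serum protein. Because this concentration is only a starting point, titrate it until IgE in the controls matches that of equally washed cultures maintained in serum.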